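Choosing an endothelin-1 concentration for acute brain slice recordings

When testing how bath-applied endothelin-1 (ET-1) changes neuronal excitability in acute slices, it is natural to use nanomolar doses to offset poor tissue penetration. But in whole-cell recordings from pyramidal neurons in the male mouse basolateral amygdala, just 1 nM abolishes evoked action potentials. At 200 pM, ET-1 lowers firing frequency and raises threshold current while cells still spike.

ET-1 is also a potent vasoconstrictor, and slices retain blood vessels. From 1 nM to 1 µM, large vessels constrict and recordings become unstable, whereas at 200 pM or less, recordings last over 30 minutes. These vessel and stability observations are less certain than the effects on firing.

Do not read complete silencing as neuronal receptor signaling without further evidence. Vascular disturbance or neuronal injury is a possible but unproven explanation, and the silence could instead be the top of a real neuronal dose-response curve. Vehicle controls cannot separate these explanations, because vehicle does not constrict vessels. Protection by an antagonist is also ambiguous if it prevents the constriction too.

A concentration of 200 pM works for measuring partial suppression, using 500 ms current steps from 0 to 500 pA in 100 pA increments. This partial suppression depends on ETB receptors and disappears after ETB knockdown, although the responsible cell type isn't established. Include an antagonist-only condition when testing receptor dependence. The ETB blocker BQ-788 raises firing by itself at 2 nM, whereas the ETA blocker BQ-123 has no detectable effect at 1 nM.

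Don't assume that 200 pM leaves vessels untouched, or that the same dose, receptor or direction of effect carries over to other brain regions, cell types, species or females. In infralimbic cortex, ET-1 instead increases excitatory transmission through ETA receptors. The amygdala response between 200 pM and 1 nM isn't established. Vessel-free cultures cannot suffer from vasoconstriction, but that does not make nanomolar doses harmless there.

Before interpreting a higher dose, apply 200 pM and then 1 nM in a few fresh slices while tracking spikes, series resistance, input resistance, resting potential and a nearby vessel's diameter. A conventional, wider dose range is reasonable if the tissue stays still, the cell stays healthy and any lost spikes return with stronger current or washout. ET-1 binds tightly, so failed washout alone does not show injury.

Start at 200 pM, and count nanomolar silencing as neuronal inhibition only after showing that it occurs in a stable, healthy recording.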